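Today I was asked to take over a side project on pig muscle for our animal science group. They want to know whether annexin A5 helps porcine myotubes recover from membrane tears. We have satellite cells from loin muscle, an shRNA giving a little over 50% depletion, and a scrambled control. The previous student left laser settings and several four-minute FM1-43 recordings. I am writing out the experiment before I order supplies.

Above all, I must find every wounded myotube again an hour later, so gridded glass dishes go first on the order. A partial knockdown could leave something like half my recordings neither clearly sealed nor clearly leaking. If I counted only the blatant leaks, I might dismiss a protein that matters.

I will photograph each field with its grid code and number the cells, sparing a few neighbors. After wounding in 2 mM calcium and filming, I will take the one-hour photograph. My comparison with scrambled cells will use the fraction of all wounded myotubes that are missing, regardless of their traces. Repaired, unrepaired and undetermined dye counts will accompany it.

Timing needs care too. Annexin-poor myoblasts may never fuse, so I will start differentiation, transduce about eight hours later, and measure depletion by staining the myotubes.

Reports from other groups are inconsistent, and I cannot assume this suits pig cells. I will check that spared neighbors hold on in both conditions and that remaining targets pass a viability test. Even then, attachment will not reveal cells that repaired slowly but survived.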